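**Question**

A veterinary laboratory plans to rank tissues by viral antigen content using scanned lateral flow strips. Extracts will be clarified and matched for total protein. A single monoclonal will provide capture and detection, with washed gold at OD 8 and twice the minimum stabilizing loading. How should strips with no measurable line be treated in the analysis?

**Model answer**

Two steps depend on one finite set of sites, so generous provision for the first can deprive the second. Likewise, extra cystine transporter in engineered cells delivers less than expected, probably because it must share a helper protein with other transporters.

Here the detector may cover the epitopes before capture, especially in weak extracts. Scoring absent lines as zero could wrongly declare those tissues free of antigen.

Increasing either loading or conjugate can weaken a same-antibody line, even for a multivalent virus. Since laboratories report opposing trends, first test 0.5–2 times the minimum loading against OD 0.5–8 at fixed volume, with duplicate weak extracts and blanks. Adopt the strongest stable condition with clean blanks, establish its detection limit in each tissue, and treat absent lines as below that limit.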